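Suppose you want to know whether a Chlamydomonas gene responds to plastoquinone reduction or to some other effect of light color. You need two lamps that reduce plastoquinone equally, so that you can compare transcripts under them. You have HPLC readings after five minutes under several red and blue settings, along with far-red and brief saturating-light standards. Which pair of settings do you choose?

Minutes of moderate light can reduce more plastoquinone in this alga than a 30-second saturating pulse does, roughly two-thirds against half, even when DBMIB confirms the pulse. Storage pools probably join in, though that is unproven. Two lamps you call "fully reducing" may therefore differ considerably. So match them on F, the untreated plastoquinol signal divided by the borohydride-reduced signal, and report that first. Scaling between your standards, 100 × (F − F_ox)/(F_red − F_ox), gives an index that you must allow past 100%. Then check with a time course that the match lasts until you harvest RNA.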